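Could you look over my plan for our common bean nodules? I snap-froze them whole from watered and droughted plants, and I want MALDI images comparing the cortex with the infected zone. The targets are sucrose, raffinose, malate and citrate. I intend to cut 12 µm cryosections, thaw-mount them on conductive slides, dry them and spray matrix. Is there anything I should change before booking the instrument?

Your targets are all free, soluble metabolites, so your cryosections are the right choice. Unfixed nodule sections become a concern when N-glycans must be released enzymatically from proteins, which may wash away or remain inaccessible. Formalin and paraffin are the default for that work, although the evidence is slight, varies between labs and needs checking locally. You have no protein-bound target, and those processing baths would extract your sugars and acids.

1. Keep the nodules frozen until sectioning, and mount both treatments on each slide.
2. Dry the sections promptly and leave them unwashed to limit metabolite loss and movement.
3. Use adjacent sections for sugars in positive mode and organic acids in negative mode, with a suitable matrix for each.
4. Run a pilot at 50 µm alongside spotted standards, checking that signal has not spread into cracks or beyond the tissue.
5. Image nodules from several plants per treatment. Report the sugars as disaccharide and trisaccharide signals unless you confirm them separately, because mass alone cannot distinguish isomers.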